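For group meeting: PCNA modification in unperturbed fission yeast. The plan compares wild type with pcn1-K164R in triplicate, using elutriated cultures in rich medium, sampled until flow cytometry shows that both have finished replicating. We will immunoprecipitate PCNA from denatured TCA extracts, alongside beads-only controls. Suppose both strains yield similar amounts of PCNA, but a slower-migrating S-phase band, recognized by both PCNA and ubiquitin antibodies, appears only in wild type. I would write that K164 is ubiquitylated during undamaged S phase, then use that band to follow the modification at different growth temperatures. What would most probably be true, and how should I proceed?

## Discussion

Do these cells need outside damage to modify PCNA? I don't think so. Their own replication forks expose single-stranded DNA and pause at difficult sequences. That can recruit Rhp18, the ligase for K164. In fission yeast, I expect ubiquitylated PCNA during an ordinary S phase.

Could the handling create the band? Elutriation avoids drug arrests and temperature blocks, and rich medium makes starvation unlikely in growing cultures. Could the extract alter itself after harvest? TCA and denaturation stop both ligases and deubiquitylating enzymes, so that risk is small.

Could the band be something else? SUMO can also attach to K164, but SUMO alone would not explain the ubiquitin signal. A ubiquitylated binding partner should be lost on denaturation. Antibody chains would appear in both strains, and the beads control covers sticky proteins. Similar PCNA recovery rules out a simple loading difference.

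Might the mutant just replicate later and have its band missed? You sample until both strains finish, so I can set that aside. Strictly, the mutant shows dependence on K164. But this is the conserved acceptor lysine, so attachment there is much the simplest reading.

What changes with temperature? The cells cycle at a different speed, and the fraction in S phase at a given minute shifts. I would therefore compare whole S-phase time courses, expressing the band relative to total PCNA. Growth temperature should not affect detection once the protein is denatured.

I am confident that, given those results, PCNA is ubiquitylated on K164 during S phase without applied damage. Write that, and go ahead with the temperature series.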